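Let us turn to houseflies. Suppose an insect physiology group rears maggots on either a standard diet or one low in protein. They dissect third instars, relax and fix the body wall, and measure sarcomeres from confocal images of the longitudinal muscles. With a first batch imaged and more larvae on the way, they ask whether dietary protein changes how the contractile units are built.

What else does food change? It changes how big the maggot gets. In Drosophila, sarcomere length rises with body size within a single instar, so a simple comparison of diets could just rediscover poor growth. That correlation varies between laboratories, and you must test it afresh in houseflies.

Use the first batch for that. Choose one muscle you can always identify, measure it from attachment to attachment, and regress sarcomere length on that length within each diet. Multiply the slope by the difference in average fibre length, and you have roughly the gap that size alone would produce.

Next, define a band of fibre lengths common to both diets before dissecting the rest. The 400–500 µm used in fruit flies cannot simply be borrowed. Prepare spare animals, pin them uniformly, and compare per-maggot means inside your band, checking balance and counting exclusions. Because diet may alter fibre length itself, also give the unrestricted comparison and body masses.

Watch shape and movement as well. In fruit flies, the squat Tubby mutant has shortened sarcomeres, while muscles that contract less can develop longer ones.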